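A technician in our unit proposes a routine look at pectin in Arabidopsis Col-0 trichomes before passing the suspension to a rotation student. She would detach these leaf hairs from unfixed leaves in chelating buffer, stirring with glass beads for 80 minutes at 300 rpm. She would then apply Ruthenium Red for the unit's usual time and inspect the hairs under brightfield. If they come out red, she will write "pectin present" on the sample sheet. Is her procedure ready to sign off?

Yes, it is ready. A reviewer might pause at the long, gentle release, because it does affect one pectin stain. With Toluidine Blue O, most stirred Col-0 trichomes remain clear or faint at five minutes, while most vortexed ones are already pink-purple. The stirred hairs contain pectin and are coloured after an hour, so an early reading with that dye misleads.

Her dye is Ruthenium Red. It shows no visible difference between stirred and vortexed Col-0 trichomes and needs no additional time after stirring. There is therefore no reason to lengthen her incubation, change her release method or add a timing comparison.

Her proposed entry also matches what the stain can show. Red in the trichome itself, as opposed to material clinging to it, indicates pectin, and she is claiming only its presence and saying nothing about the amount. She should stain for the usual time, record red hairs as containing pectin and hand the suspension to the student.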